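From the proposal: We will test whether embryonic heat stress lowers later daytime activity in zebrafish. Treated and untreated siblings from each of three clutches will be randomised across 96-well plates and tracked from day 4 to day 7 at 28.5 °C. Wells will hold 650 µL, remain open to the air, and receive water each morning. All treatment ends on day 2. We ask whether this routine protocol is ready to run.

Review: Variation between clutches is the obvious concern, but each clutch supplies both groups, so that is covered.

My reservation is that a loss is allowed to build for a day and is then corrected in one stroke. With evaporation, this means that everything dissolved becomes gradually stronger and then suddenly weaker. The volume looks right after each visit, while the occupants never have a stable medium.

Here both groups would face daily salt swings and handling. Larvae in refilled plates are reported to show weaker behaviour that fades earlier. The size of the effect is unmeasured, and salinity is only its probable explanation. Still, the proposal seeks a fall in activity, and flagging controls would leave less room to detect one. A real effect of heat could be dismissed as transient.

I would approve after one change. Nothing has to enter the wells during recording, so close them with optical adhesive film on the evening of day 4. Experience shows no evident harm at these ages, despite the apparent threat to oxygen supply. Fill to the rim, dry the rims, press around every well, and calibrate tracking with the film on. Delete the morning additions. Finally, allow extra larvae in each group, and state in advance that wells with trapped bubbles or leaks, at either the start or the end, will be excluded.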